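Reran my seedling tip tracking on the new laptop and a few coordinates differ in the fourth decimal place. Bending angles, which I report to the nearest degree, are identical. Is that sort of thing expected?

Yes, that's expected, and your results are fine. Different processors and library versions do floating point arithmetic in slightly different orders, and subpixel fitting can carry those rounding differences into the fourth decimal place. Assuming your coordinates are in pixels, that is far below the tenth of a pixel or so to which you can realistically locate a tip.

There's no need to redo earlier analyses, and you can pool results from both machines. A few small habits will make the next move just as easy:

- Save your software versions with the results, for example with pip freeze if you use Python.
- Keep this image series and its output as a reference to rerun after upgrades.
- Compare coordinates using a tolerance, such as 0.01 pixel, because a test for exact equality will flag harmless differences.

One day an angle sitting almost exactly on a half degree may round the other way, which is harmless too. I'd only investigate if tips moved by a sizeable fraction of a pixel or the number of tracked frames changed. Carry on with the new laptop.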